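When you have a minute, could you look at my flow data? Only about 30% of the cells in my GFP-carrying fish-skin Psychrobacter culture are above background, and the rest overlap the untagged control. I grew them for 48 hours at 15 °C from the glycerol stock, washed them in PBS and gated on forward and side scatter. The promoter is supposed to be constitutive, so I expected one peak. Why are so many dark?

My best bet is plasmid loss, assuming GFP is on a plasmid, especially if those 48 hours were without antibiotic. I haven't seen the plots, but I'd consider these in order:

1. Cells have lost the construct, or the stock was already mixed. Streak on selection and start from one green colony, keeping antibiotic in the culture.
2. The dark events are dead cells or debris. Psychrobacter is small enough for scatter gates to include noise, so run filtered PBS alone and add a red DNA stain such as SYTO 62. Check viability separately with propidium iodide. For a marine strain, use a wash that matches the medium's salinity.
3. Expression is weak or falls in stationary phase. A single dim peak straddling your threshold can read as 30% positive, so check whether there really are two peaks. Sample at mid-log from a well-aerated flask, since GFP needs oxygen to mature.
4. GFP mutants have taken over, which is likelier with a strong promoter. Sequence the cassette from a dark, resistant colony.

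The quickest discriminating test is to plate the culture without antibiotic, check colonies under blue light and patch about 50 onto selection. Dark, sensitive colonies mean loss or contamination, dark resistant ones suggest mutation, and all green points to physiology or gating.

If loss persists, or you need antibiotic-free experiments in fish, integrate GFP chromosomally with mini-Tn7. If you'd rather keep it on a plasmid, try a shuttle with a native Psychrobacter replicon, since pBBR1 and ColE1 vectors may not be maintained in every strain. Results vary, so check the empty shuttle's retention over 48 hours without antibiotic before recloning.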